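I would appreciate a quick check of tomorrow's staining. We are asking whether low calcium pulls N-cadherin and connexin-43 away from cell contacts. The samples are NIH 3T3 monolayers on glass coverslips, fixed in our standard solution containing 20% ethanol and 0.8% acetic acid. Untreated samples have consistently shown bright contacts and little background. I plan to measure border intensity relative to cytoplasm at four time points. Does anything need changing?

Go ahead with your standard solution. The time to drop the acid is when fixing heart tissue, where it can badly weaken staining of these same junction proteins and plain 3% glyoxal in PBS is the better starting point. Your samples are cultured cells, for which acidified fixatives are effective, and your untreated contacts already stain brightly. Use one batch of fixative throughout, include an untreated coverslip at each time point, and image below saturation with identical settings. Then compare the border-to-cytoplasm ratios across independent experiments, just as you planned.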